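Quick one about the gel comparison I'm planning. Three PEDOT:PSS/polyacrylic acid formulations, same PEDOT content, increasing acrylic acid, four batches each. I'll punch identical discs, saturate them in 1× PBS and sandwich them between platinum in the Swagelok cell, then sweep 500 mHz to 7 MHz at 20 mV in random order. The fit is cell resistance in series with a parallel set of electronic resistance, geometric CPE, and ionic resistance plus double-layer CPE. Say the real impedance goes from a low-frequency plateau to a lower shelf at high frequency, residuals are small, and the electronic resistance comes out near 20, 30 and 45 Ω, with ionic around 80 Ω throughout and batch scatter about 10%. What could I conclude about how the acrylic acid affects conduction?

You could conclude that more acrylic acid makes the electronic path through your discs more resistive, by a little over twofold across the series, with no detectable change in the ionic path. Each step is about 50%, well beyond 10% scatter with four batches.

Small residuals alone don't prove that a circuit has divided the current correctly, so I asked myself whether the fit could be trading ionic against electronic resistance. Here the shape of the spectrum largely prevents that. At 20 mV, platinum essentially blocks steady ionic current, so ions alone would give an impedance that keeps climbing as frequency falls. A flat low-frequency plateau means there is a continuous electronic path, and its height is the electronic resistance plus the cell resistance. You can read that almost directly from the data.

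At high frequency the double layer passes current and the two paths conduct in parallel. Your values predict shelves of about 16, 22 and 29 Ω above the cell resistance, giving drops of about 4, 8 and 16 Ω from the plateaus. Those are readily measurable, and they set the ionic resistance. The cell resistance should be small and is common to all samples, so it cannot create the 25 Ω rise in the plateau. The ionic value is the less precise of the two because it comes from a difference, especially in the first formulation, so a modest change there could go unseen.

Report electronic conductance falling by about a third at each step, from 50 to 33 to 22 mS, with ionic conductance steady near 12.5 mS. Use the swollen thickness and contact area when converting these to conductivities. Electrons carry most of the current in all three gels, and the trend is consistent with added polyacrylic acid leaving the PEDOT network less well connected while salt still moves freely.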